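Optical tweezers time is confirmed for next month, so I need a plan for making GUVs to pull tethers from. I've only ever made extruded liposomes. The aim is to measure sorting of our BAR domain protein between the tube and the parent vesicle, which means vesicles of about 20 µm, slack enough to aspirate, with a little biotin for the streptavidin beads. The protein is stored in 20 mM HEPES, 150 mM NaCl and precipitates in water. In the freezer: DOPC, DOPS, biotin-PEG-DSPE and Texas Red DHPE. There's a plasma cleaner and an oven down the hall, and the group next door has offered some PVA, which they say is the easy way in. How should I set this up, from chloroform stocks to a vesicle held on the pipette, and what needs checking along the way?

Take the PVA to get started, since it works in the salt your protein needs. Residual polymer can alter membrane mechanics, though, so test tethers early.

Mix DOPC with 20 mol% DOPS, 0.5% Texas Red DHPE and 0.1% biotin-PEG-DSPE at 1 mg/ml in chloroform. Dissolve 5% PVA in water at 90°C, spread thinly on plasma-cleaned coverslips and bake for 30 minutes at 50°C. Spread about 5 µl of lipid over a 22 mm circle, so vesicles grow apart, and dry under vacuum for two hours. Swell for an hour in 20 mM HEPES, 100 mM NaCl and 100 mM sucrose, check growth, then pipette gently just above the gel and harvest with a cut tip. In saline, vesicles tend to form crowded domes that tapping releases as clusters. Your charged mixture may differ, so compare with a tapped chamber during practice.

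Coat the chamber and a pipette of about 5 µm bore with beta-casein, then rinse. Let the vesicles settle in your protein buffer, measured at 10 to 20 mOsm above the inside to provide slack. Aspirate a clean, flickering vesicle, touch it to a trapped 3 µm bead and withdraw. Seal the open edges with oil to stop evaporation.

Without protein, tether force should scale with the square root of tension and give a bending rigidity near 20 kT. Then check channel bleed-through and measure the protein-to-lipid ratio on the tube relative to the vesicle.

If forces are erratic, switch to platinum wire electroformation at about 500 Hz, which tolerates salt and avoids polymer.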